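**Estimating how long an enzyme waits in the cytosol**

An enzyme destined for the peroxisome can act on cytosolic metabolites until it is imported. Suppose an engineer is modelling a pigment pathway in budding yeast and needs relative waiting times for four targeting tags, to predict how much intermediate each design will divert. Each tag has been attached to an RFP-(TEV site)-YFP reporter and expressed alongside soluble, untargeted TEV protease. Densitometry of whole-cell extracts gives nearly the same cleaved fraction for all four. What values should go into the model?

The waiting times depend on how often import precedes cleavage, which these bands cannot establish. Equating the cleaved fraction with k_cut/(k_cut + k_import) treats the peroxisome as a refuge. Its import machinery, however, accepts folded proteins with partners attached, and TEV probably accompanies its substrate inside. Cuts made there are scored as failures of import. The model would inherit rates that are too low and too similar, possibly concealing a difference of an order of magnitude. Protease entry remains an inference, but neither lysis controls nor import-deficient strains rule it out.

The input should instead come from the position of RFP, which reaches the peroxisome only if it is still joined to the tag at import.

First, express the reporters equally across a roughly hundredfold protease series that includes zero. Confirm by confocal microscopy that YFP is always punctate and that RFP is punctate when protease is absent. Select a common protease level that leaves measurable RFP in both compartments.

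Second, define peroxisomes from the YFP image. After background subtraction, divide mean peroxisomal RFP by mean cytosolic RFP. Convert this ratio, B, into the fraction imported first:

f = Bv/(Bv + 1 − v).

Here v is the share of cell volume occupied by peroxisomes, approximately 0.0085.

Third, calculate (1 − f)/f. Under first-order competition this equals k_cut/k_import, so at a common protease level it is proportional to the mean wait for import. A tag with f = 0.1, for example, implies a wait three times that of a tag with f = 0.25. Run the model over a range of values, since peroxisomes are barely resolved and their volume changes with growth conditions.

Finally, test the order independently. Attach each tag to VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched *pex5Δ* strains at several expression levels. Better sequestration gives less pigment because VioE's substrate crosses the membrane poorly. Confirm the chosen tag on the pathway enzyme itself, whose neighbouring residues can alter import.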